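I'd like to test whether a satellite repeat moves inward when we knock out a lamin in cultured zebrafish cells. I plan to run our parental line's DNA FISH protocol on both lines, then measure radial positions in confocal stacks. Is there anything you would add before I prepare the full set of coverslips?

Add a fixation pilot. In Marchantia lacking lamin-like NMCP, routine formaldehyde hides one repeat that wild type still shows, and 0.1% recovers it. Your cells may or may not behave similarly. Split each line between routine and 0.1% formaldehyde, process them together with a no-probe control, and compare detection and pattern. Check a persistently blank knockout on chromosome spreads before inferring deletion. If both lines label well and 0.1% adds nothing, keep your protocol. If it reveals extra signal and leaves nuclei intact, fix both lines at 0.1%.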